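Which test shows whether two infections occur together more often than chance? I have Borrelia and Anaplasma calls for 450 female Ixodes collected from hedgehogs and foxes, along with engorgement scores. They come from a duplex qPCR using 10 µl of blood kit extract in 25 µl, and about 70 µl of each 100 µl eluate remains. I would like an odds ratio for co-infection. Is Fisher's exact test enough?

Fisher's test suits a simple two-by-two table, but first make sure your negatives are real. At 10 µl, extracts of ticks taken from animals can be inhibitory, even when the ticks are flat and kit-purified. Reactions tend to fail entirely or look normal, so your Cq values will give no warning. Losing both targets creates false double negatives, which can manufacture an association. Losing just one turns co-infections into single infections. Other labs' experience is mixed, so establish whether this affects you.

1. Pick 40–50 negative extracts that cover hedgehogs, foxes and every engorgement score. Unfed ticks will not reveal the problem.
2. Prepare master mix containing 10,000 copies of each target per reaction. Test each extract at 2, 5 and 10 µl per 25 µl, with a spike-only control.
3. For each volume, count outright Borrelia failures and outright Anaplasma failures, and also compare Cq with the control.
4. Accept only a volume with no failures for either. Expect about 2 µl, and go lower if necessary. Zero among n gives an upper 95% limit of about 3/n, or 6% for 50 extracts.
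5. Unless 10 µl passes, retest every negative call at the accepted volume, unspiked and in duplicate. Include ticks positive for only one organism, because one working channel does not clear the other. Keep your valid original positives.
6. Consider sensitivity. Detection is at best 1 − exp(−Nv/V), for N copies in eluate volume V and total tested volume v. For 100 copies in 100 µl, two 2 µl wells give 98%. Add replicates for lighter loads.
7. Rebuild the table with a for both organisms, b and c for each alone, and d for neither. Report ad/bc with a confidence interval and Fisher's test, and examine each host separately too.

Do not adjust the old table using your spike failure rates. Choosing negatives enriches for inhibited extracts, so those rates are not correction factors.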